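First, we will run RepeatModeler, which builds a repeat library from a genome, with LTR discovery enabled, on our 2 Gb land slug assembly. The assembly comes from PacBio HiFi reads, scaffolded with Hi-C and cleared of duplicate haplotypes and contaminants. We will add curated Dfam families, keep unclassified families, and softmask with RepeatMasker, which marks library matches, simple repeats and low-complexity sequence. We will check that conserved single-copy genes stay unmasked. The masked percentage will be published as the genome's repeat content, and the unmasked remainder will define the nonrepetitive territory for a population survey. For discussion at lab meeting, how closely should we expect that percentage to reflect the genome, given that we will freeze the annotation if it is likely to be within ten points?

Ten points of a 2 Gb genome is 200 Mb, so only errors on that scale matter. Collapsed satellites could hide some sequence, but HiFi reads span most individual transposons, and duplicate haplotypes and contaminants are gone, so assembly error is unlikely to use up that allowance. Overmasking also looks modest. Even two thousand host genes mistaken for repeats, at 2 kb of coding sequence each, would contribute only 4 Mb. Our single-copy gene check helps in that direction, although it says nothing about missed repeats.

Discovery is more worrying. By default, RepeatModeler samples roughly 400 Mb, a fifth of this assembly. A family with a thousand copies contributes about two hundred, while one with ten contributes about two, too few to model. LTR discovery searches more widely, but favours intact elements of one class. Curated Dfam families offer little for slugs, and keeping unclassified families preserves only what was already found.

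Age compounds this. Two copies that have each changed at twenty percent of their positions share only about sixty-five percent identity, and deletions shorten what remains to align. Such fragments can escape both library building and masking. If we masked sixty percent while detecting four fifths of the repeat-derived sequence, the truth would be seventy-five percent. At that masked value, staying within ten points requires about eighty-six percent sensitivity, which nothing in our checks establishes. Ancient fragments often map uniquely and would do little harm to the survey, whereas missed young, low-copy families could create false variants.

Sensitivity also depends on how repeats are arranged. Our long reads probably carried many satellite arrays into the assembly, so which step would mark them? RepeatMasker's own tandem search concentrates on short motifs, leaving longer units to a library built mainly for transposons. That gives us grounds for suspicion, but no estimate, since some satellites do get modelled. It took an experiment to show that most tandem sequence can stay unmasked, and that the omission can exceed our whole 200 Mb allowance. Support for that magnitude is limited, and our slug may have fewer arrays.

We should therefore expect an underestimate, possibly well beyond ten points, and postpone freezing until we have run Tandem Repeats Finder on a copy with interspersed repeats hardmasked. Merging its hits with the RepeatMasker intervals will show the gain directly, and that merged set should supply both the published figure and the final softmask. We should still describe the figure as detected repeats, and require unique mappability in the survey to guard against young, low-copy families.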